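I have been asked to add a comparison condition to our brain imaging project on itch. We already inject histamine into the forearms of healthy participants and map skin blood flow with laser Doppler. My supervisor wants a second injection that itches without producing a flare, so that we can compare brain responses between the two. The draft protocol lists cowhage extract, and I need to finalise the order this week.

A spreading flare on a perfusion map reflects mechano-insensitive C-fibre activity, and recruiting those fibres depends on route as well as agent. Cowhage spicules seem to miss them, but injected extract apparently reaches them and flares about ten times as widely. Both my conditions would therefore flare.

I will order β-alanine and BAM8-22 instead, for 50 µL injections at 8.9 mg/mL and 0.04 mg/mL, respectively. A little local redness from BAM8-22 will not disqualify it. Since the evidence is slim, I will check both against vehicle and histamine before booking the scanner.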